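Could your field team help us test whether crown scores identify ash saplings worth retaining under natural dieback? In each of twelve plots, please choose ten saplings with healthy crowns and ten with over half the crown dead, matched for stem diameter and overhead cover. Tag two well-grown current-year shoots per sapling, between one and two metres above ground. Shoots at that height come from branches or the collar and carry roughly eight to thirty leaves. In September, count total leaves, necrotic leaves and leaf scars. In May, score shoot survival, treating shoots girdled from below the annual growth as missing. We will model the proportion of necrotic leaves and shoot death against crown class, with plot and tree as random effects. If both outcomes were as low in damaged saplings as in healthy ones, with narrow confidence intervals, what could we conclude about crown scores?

Matching within plots for diameter and cover takes care of much of the difference in size, shade and spore exposure, and the fixed height band helps because spores rise from the litter. Counting scars means that early leaf fall needn't pass for health. Narrow intervals would also rule out a simple lack of precision. What remains is whether the tagged shoots represent the two kinds of sapling equally well.

On a healthy sapling, a well-grown shoot at that height is likely to be an ordinary branch extension. On one that has lost half its crown, it is much more likely to be vigorous regrowth from the collar or a surviving branch. Your range of eight to thirty leaves suggests such a mixture. Regrowth can keep producing leaves into late summer, and those have had less time to become infected and show necrosis. Two necrotic leaves out of eight and six out of twenty-four give the same proportion, although the second shoot has three times as many possible routes into its stem.

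Wouldn't equal survival settle it? It would show that those selected shoots usually escaped death from their own infections for one winter. But a declining ash can produce good replacement shoots while disease advances through its older wood. Treating girdling from below as missing makes sense for studying infection through a shoot's own leaves, yet it removes exactly those losses. A damaged sapling could thus match a healthy one on both outcomes, or die at the collar and drop out of the survival comparison.

You could conclude only that the best shoots on damaged saplings did similarly over one season when their supporting stems survived. I'm confident that this would not show crown scores to be useless for retention, though I can't predict how well they will perform. We can help, and I would have the team record shoot origin so that you compare like with like, and score whole-sapling survival and further dieback, including girdling, as the outcome that decides retention.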